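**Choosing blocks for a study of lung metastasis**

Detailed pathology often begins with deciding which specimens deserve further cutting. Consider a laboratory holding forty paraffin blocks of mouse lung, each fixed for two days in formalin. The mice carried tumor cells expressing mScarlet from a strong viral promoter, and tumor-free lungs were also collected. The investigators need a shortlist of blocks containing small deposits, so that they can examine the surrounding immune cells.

A cell rich in fluorescent protein can lose much of its brightness during embedding and still stand out. In lung, this can hold for both mScarlet and TagGFP2. Block selection should therefore begin with about an hour of direct preparation and viewing, which may spare a two-day antibody screen.

Sections of 5 μm are warmed at roughly 60°C until the wax melts. They receive three minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and water, followed by aqueous antifade with DAPI. Antigen retrieval is omitted because its heat can extinguish the remaining signal. Under widefield illumination, a convincing deposit has red cellular outlines clearly brighter than tumor-free lung at the same settings. Objects that also shine green are probably autofluorescent.

The evidence for this approach is qualitative, and experience varies among laboratories. Some reporters, including zsGreen, can go dark despite strong expression. The screen should first be verified against an immunostained serial section from a known tumor-bearing lung. Clearly positive blocks can then be shortlisted, while faint or blank ones need staining before exclusion.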